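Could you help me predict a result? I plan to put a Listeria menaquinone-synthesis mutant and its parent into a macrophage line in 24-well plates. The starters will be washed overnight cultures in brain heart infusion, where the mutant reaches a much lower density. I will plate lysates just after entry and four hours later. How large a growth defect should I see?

You are allowing only a few divisions after a change of environment. Over so short a span, living things often behave according to how they were raised. Worms reared warm, for instance, largely fail to make certain stress granules during a later heat shock, possibly because they have acclimated.

Your equivalent of the rearing incubator is the starter broth, which can provide menaquinone. What lingers here is probably the molecule itself, lodged in membranes and recycled as it carries electrons. You may therefore see no defect at all, and mistakenly infer that macrophages supply it or make it unnecessary.

Poor growth in broth is no proof of an empty reserve, because the amount needed inside a macrophage may differ. Add starters grown overnight in defined medium with limiting menaquinone. Try 25 ng/ml, adjusting until yield is restricted but the cells remain viable. Include both strains, plus fully supplemented cultures in the same medium, and assay everything with and without a separately titrated add-back. Calculate doublings as log2(final count/post-entry count), scoring entry on its own. The depleted mutant is where a defect should emerge, and rescue by add-back would tie it to menaquinone.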